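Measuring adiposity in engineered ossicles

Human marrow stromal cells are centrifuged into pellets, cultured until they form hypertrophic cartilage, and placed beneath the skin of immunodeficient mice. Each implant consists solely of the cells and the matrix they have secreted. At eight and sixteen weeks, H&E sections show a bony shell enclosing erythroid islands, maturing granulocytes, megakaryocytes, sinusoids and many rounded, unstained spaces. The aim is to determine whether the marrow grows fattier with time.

A hurried estimate from a single section can mistake uneven fat distribution for a change with age. Sound sampling prevents this error, and the adipocytes themselves can be recognized by their conventional appearance.

More proof is needed when cells are delivered in Matrigel. Pockets of that carrier may persist as clear vacuoles, which must be tested for perilipin and lipid before anyone calls them fat. The pellets described here contained no carrier, so none can remain. Their cavities also show several developing blood lineages around sinusoids, an arrangement that distinguishes marrow-like tissue from an inflammatory infiltrate.

Routine point counting is therefore appropriate. Take evenly spaced sections through each ossicle from a random start, and overlay a grid without knowing the harvest date. Count the points falling on smooth, thin-walled adipocyte profiles, rejecting vessel lumens, tears and the lacunae of surviving cartilage. Divide this count by all points falling within the marrow compartment to estimate the fat volume fraction. Average ossicles from the same mouse before comparing the two ages.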